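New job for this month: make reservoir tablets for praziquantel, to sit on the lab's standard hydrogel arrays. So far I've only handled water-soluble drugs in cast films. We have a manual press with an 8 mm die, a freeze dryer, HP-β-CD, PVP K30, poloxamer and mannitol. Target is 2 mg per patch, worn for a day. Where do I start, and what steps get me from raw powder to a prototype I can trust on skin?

I'd freeze-dry praziquantel with HP-β-CD and press that into tablets, since the drug must dissolve in very little fluid to cross the hydrogel. Start with 2 mg drug, 40 mg HP-β-CD, 3 mg PVP and 35 mg mannitol each.

First, set up an HPLC assay near 210 nm. Shake excess drug in 0 to 30% cyclodextrin for 48 hours, filter and assay, then adjust the ratio so the whole dose dissolves.

For 50 tablets, stir 100 mg drug, 2 g cyclodextrin and 150 mg PVP in about 20 mL water overnight. Filter, freeze-dry for 48 hours and assay. Sieve, blend with mannitol and press 80 mg portions at about half a tonne, using less if they hold together. Store with desiccant.

Check ten for weight and content, aiming within 10% of target, and test dissolution in about 0.5 mL PBS. Then run 24-hour Franz cells with pig skin at 32 °C under sink conditions, against a plain drug and mannitol control. A 10 to 20 µL drop under the tablet starts wetting. Inspect the array and unwiped skin under magnification to confirm that every needle comes out whole, then recover drug from the receptor, skin, array and residue.

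If your arrays are Gantrez/PEG, check this early, since tablets rich in HP-β-CD can make them shed tips in skin. That's uncertain at your 50% loading, so include a control with glucose replacing cyclodextrin. If tips detach only with cyclodextrin, switch to citric acid crosslinked PVA/PVP.

If tablets stay dry, freeze-dry the mix as wafers, which wet faster. If drug precipitates, increase the cyclodextrin and recheck the tips, or try about 5% poloxamer.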